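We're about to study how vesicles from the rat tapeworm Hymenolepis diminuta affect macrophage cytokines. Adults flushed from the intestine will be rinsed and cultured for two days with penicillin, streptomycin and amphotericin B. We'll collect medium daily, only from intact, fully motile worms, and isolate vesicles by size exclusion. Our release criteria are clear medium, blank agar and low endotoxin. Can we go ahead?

Debris from dying worms is the usual objection, and collecting only from intact, active ones addresses it. Look instead at your three criteria, each of which depends on a property that only some microbes have. Several checks can agree merely because they overlook the same thing. In genome analysis, a search for scattered repeats and another for short motifs can both pass over long tandem arrays, leaving much repetitive DNA unreported.

Mycoplasma could satisfy all your criteria, as it rarely clouds medium, generally goes unseen on routine agar and has no lipopolysaccharide. You might then describe its stimulation of TLR2 as a tapeworm effect.

With Ascaris, it can remain after rinsing and that drug mixture, and end up in vesicle fractions. Whether your tapeworms carry it needs checking, so split a batch first. Give half ciprofloxacin as well, at 10 µg/mL for washing and 5 µg/mL throughout culture, and compare mycoplasma PCR, motility and vesicle activity. Adopt those doses if the cultures test negative and the worms tolerate them, and make a negative mycoplasma test a release criterion for every day's harvest.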